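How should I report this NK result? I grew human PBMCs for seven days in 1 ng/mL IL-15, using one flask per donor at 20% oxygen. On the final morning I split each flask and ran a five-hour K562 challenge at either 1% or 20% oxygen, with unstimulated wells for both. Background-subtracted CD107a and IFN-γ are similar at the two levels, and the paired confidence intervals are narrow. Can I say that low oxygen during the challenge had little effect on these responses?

Yes. Day 7 readings mislead when the arms spend the week at different oxygen levels. The oxygenated cells then divide and apparently lose cytokine output, so suppression visible on day 3 can vanish or reverse even though killing stays impaired. Your cells shared one flask until the final morning, so both arms have the same division history. Keep your harvest day and run the ordinary paired comparison. Report both background-subtracted values with the confidence interval for their difference, and state that the conclusion concerns CD107a and IFN-γ during a five-hour exposure.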